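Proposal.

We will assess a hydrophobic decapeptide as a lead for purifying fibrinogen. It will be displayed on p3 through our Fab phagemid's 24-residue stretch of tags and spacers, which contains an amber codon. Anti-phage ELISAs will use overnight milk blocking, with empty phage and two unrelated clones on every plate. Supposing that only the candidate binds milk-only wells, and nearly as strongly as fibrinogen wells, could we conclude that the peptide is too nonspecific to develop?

Review. Most readers would suspect inadequate blocking, but clean controls on the same plates would make that unlikely.

My concern is that a single modified version represents a much smaller molecule. An extension can alter its carrier's interactions, sometimes only in a particular combination, so baseline controls look normal. Mouse brain clock slices with luciferase fused to the protein PER2 keep nearly normal time, yet respond less to extra CRY1, its partner. The fusion is possibly responsible, although the mouse lines may differ in other ways.

Your controls supply just such a baseline, since none contains this peptide beside this linker. If that pairing causes the background, the ELISA would understate selectivity and you would abandon a ligand that might work well on resin.

The conclusion would therefore be premature. A short hydrophobic peptide can bind blocked wells on a long tagged linker and be selective on a minimal one, although the reason and the generality are unknown. Please add a construct with only three alanines between peptide and p3, deleting the tags and amber codon. Titrate both at equal virion concentrations on fibrinogen and milk-only wells, each with its own empty-vector control. Retain the lead if shortening reduces background and preserves target binding. If background remains, examine binding to plastic or blocker components.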